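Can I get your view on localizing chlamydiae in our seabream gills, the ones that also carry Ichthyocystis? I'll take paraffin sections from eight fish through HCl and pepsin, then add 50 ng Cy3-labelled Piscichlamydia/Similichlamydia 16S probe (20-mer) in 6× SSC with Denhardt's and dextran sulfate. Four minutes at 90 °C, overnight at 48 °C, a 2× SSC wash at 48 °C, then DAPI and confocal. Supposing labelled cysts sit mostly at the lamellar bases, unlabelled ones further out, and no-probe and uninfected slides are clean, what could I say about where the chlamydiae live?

The probe finds ribosomes by base pairing, so a cyst packed with chlamydiae should light up strongly. Clean no-probe slides would take care of autofluorescence, and clean uninfected gills would take care of binding to normal fish tissue.

Neither control contains Ichthyocystis, so could the probe be labelling those cysts too? Your 2× SSC wash at 48 °C is only moderately stringent and might tolerate a mismatch or two in a 20-mer. But Ichthyocystis is a betaproteobacterium, in a different phylum, and a probe aimed at these chlamydial genera should have several mismatches to its 16S. Your supposed result also supplies a useful comparison. If the probe bound Ichthyocystis, or simply stuck to dense bacteria, I'd expect labelling of cysts all along the lamellae. Instead, you would have unlabelled cysts in the same sections, under identical conditions, occupying a different position. Cross-binding is a poor explanation for that pattern.

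Those outer cysts would fit Ichthyocystis, although a negative signal doesn't itself identify them. DAPI should show their bacterial contents and give you the anatomy for scoring positions in each fish.

With that pattern across your eight fish, you could say that the Piscichlamydia/Similichlamydia-type chlamydiae live in cysts located mainly at the bases of the lamellae, spatially distinct from the probe-negative cysts further out.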